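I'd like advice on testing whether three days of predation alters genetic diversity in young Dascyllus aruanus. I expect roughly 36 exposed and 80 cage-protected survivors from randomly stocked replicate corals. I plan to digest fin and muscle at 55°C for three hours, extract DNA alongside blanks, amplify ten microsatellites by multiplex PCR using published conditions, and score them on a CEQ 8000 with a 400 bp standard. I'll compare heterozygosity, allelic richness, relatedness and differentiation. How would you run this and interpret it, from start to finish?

I'd start by recording each fish's coral and preserving tissue in ethanol. Three hours with proteinase K at 55°C should suffice for such small pieces. Extract with your blanks, mix treatments across plates, and trial the multiplexes on a few fish, confirming that the dyes suit the CEQ and alleles fall within the 400 bp standard. Use fixed allele bins, repeat about 10% of samples, and check for null alleles and dropout.

The main interpretive risk is that 36 fish will show fewer alleles than 80 even if predation is random. That effect could be substantial at microsatellites, but allelic richness rarefied to the smallest sample, at most 72 gene copies, handles it. Open corals could also gain settlers or lose emigrants. That should be minor over three days in this site-attached species if corals are well separated, and daily counts will help reveal arrivals.

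Your plan is sound. Compare rarefied richness, observed and unbiased expected heterozygosity, and mean relatedness calculated from pooled allele frequencies. Estimate FST by AMOVA with corals nested within treatment, and test differences by permutation, keeping corals intact if they show structure. I'd expect little change in heterozygosity, since even random reduction to 36 fish removes only about 1%. Lower rarefied richness, higher relatedness or significant FST would suggest nonrandom survival, perhaps among families, without implying selection on the markers themselves. A null result would argue against a large change while leaving subtle selection open.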